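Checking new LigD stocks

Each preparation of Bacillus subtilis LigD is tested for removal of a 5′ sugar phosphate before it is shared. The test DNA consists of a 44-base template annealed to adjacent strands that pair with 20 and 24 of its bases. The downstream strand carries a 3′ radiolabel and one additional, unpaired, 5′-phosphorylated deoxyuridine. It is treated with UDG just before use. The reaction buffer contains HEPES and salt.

Use the plain buffer as written. LigD needs manganese and a templated nucleotide for release when it must first fill a UDG/APE1 gap, but these strands already cover all 44 template bases.

1. Incubate 1 nM DNA with 60 nM LigD at 30°C for 30 minutes. Release from this nick requires no cofactor.
2. Include an enzyme-free sample, because dRP also detaches spontaneously.
3. Add fresh NaBH₄ to 100 mM on ice to preserve the remaining dRP.
4. Quantify release against that sample after 20% urea-PAGE, which separates substrate from product.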